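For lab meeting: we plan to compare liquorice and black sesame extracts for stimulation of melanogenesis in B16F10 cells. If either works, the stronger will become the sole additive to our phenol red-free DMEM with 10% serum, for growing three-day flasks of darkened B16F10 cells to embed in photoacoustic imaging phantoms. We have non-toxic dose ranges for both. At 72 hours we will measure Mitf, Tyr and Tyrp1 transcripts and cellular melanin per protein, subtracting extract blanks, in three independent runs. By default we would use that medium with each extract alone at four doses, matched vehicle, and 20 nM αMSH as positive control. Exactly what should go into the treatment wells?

I need the wells to predict which extract will give darker cells after three days as the only additive to this medium. That is a narrower job than finding out how either extract acts.

My first thought is whether to add αMSH alongside the extracts, as many B16F10 assays do. That design mostly serves to find inhibitors, which need an induced signal to suppress. Here it could mask stimulation or favour an extract that only potentiates the hormone, and the production flasks will contain no αMSH. It belongs in its own control wells.

Could the cells lack what they need to respond to an extract alone? DMEM supplies ample tyrosine, and B16F10 cells have functional tyrosinase and can pigment in it, so I see no need for extra tyrosine or L-DOPA. Basal darkening may narrow the window, but vehicle and αMSH will show how much room there is. Liquorice contains tyrosinase inhibitors such as glabridin, so it might raise transcripts yet lower pigment, and serum might bind active constituents. Either outcome would carry over to the flasks, so I want the screen to include those effects, with melanin deciding the ranking.

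Extract colour could mimic melanin, particularly with black sesame, but measuring the cellular fraction and subtracting extract blanks limits that, and the transcripts provide supporting evidence. Ignoring secreted melanin is appropriate because only the cells get embedded. Non-toxic doses and normalisation to protein make it unlikely that cell loss will pick the winner, and 72 hours matches the intended culture period.

I see little risk of the default misleading us for this use. The treatment wells should contain cells in phenol red-free DMEM with 10% serum and one extract alone at each of its four doses, at a constant vehicle concentration. Vehicle alone and 20 nM αMSH go in separate wells, as planned.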